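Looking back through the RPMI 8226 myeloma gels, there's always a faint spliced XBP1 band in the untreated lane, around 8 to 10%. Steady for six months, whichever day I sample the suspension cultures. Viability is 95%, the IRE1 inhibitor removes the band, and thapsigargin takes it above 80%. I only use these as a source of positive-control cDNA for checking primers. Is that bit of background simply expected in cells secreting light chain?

Yes, that is expected. RPMI 8226 cells are of plasma cell origin and continuously secrete lambda light chain, and cells like these normally keep IRE1 partly active to support their secretory load. A basal level of 8 to 10% splicing is entirely reasonable.

Your observations fit that well. The inhibitor removes the band, showing that it is real IRE1-dependent splicing, and thapsigargin takes it above 80%, so the pathway has plenty of room to respond. With six months of stable results and 95% viability, there is nothing to troubleshoot.

For checking primers, carry on using the thapsigargin-treated cDNA as your positive control. The untreated sample is a handy low-level positive, showing that a primer pair can detect a small amount of spliced transcript. When you need a negative for splice-specific primers, use the inhibitor-treated cDNA, bearing in mind that qPCR may still detect a trace that is invisible on a gel. Make a large batch of all three and freeze small aliquots, so that each new primer pair is tested against the same material.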